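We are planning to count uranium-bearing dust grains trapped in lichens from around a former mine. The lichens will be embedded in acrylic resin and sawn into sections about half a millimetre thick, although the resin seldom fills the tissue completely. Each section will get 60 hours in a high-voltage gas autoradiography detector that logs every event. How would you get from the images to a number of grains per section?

I would change the preparation first, and polish the sections to below about 100 µm. On the BeaQuant, thick epoxy sections of Cs-134 particles in quartz give weak false hotspots at surface air pockets, and thinning almost eliminates them. Simply counting spots could therefore turn your unfilled spaces into grains. The same behavior is unproven for lichen in acrylic, so take thinning as the starting point and check it within your own run.

1. Record all 60 hours with timestamps, and do not discard the beginning as warm-up.
2. Afterwards, image the face in an electron microscope and overlay the activity map to see which spots lie on holes.
3. Use elemental mapping to confirm several uranium grains, some of them weak emitters. Select several holes distant from any grain, plus a stretch of sound, empty resin.
4. Sort the events from these regions and from each questionable spot into 25 bins of 2.4 hours. Divide each bin by that region's total and plot the fractions against time. Constant counting gives about 0.04 per bin.
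5. Look at the reference groups before judging anything else. In epoxy, the average pocket signal builds for some 4–10 hours and then holds, dust and electronic signals die away, and long-lived particles count evenly. Your resin, detector and voltage may give different curves.

Timing describes groups better than it is known to classify individual spots. Nor does an even rate prove that a spot is a grain, since activity sorbed on minerals can count just as evenly. Use the elemental maps to confirm the candidates you keep.

Remove a rising spot as a likely pocket only if your reference holes rise while your confirmed grains and empty resin stay flat. Otherwise, report the grains that elemental mapping confirms, and list the remaining spots separately as unresolved.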